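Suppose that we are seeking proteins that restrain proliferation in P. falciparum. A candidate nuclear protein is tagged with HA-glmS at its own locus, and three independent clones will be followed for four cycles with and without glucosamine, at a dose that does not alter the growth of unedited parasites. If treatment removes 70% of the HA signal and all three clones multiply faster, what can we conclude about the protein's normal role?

A nutritional boost from the added sugar is the obvious objection, but this dose does nothing for unedited parasites.

Less obviously, "faster" is judged against an engineered control. When constructing an experimental system disturbs it, a treatment that undoes the disturbance looks like an effect in its own right. Two arms cannot distinguish a departure from normal from a return towards it.

Here the construction is the cassette insertion, and the treatment is glucosamine. If the clones overproduce the protein and the excess slows them, knockdown will relieve the burden. We would announce a natural brake on proliferation when the parasites were only recovering from our edit.

HA-glmS insertion can indeed raise expression about 2.5-fold, so that removing 70% leaves a nearly wild-type amount. The cause is unresolved, and too little is known to say which loci will behave this way.

The conclusion must therefore wait for a direct comparison with the parent. Grow parent and clones side by side, treated and untreated, in at least three biological replicates. Assay stage-matched samples with an antibody against the native protein. If untreated clones have excess protein and lag behind the parent, and treatment narrows both gaps, the result suggests overexpression. A normal restraining role is supported only if treated clones fall below the parent in protein and surpass it in growth.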